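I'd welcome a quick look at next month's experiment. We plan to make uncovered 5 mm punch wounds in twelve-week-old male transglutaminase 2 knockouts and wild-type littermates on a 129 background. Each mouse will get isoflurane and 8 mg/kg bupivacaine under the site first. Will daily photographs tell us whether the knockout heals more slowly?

Swap the bupivacaine for sterile 0.9% saline. It slows early closure in these mice and can hide the knockout's delay, even with daily photographs. Keep the isoflurane, arrange identical pain relief with your vet, and wound both genotypes together. Measure blind, normalise to day 0, and compare area under the curve over days 0–5.

Since labs disagree about the drug's effect, also randomise wild types to bupivacaine or saline. Expect larger early wounds with it, a warning of masking. Whichever way that comes out, judge the knockout from the saline groups.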